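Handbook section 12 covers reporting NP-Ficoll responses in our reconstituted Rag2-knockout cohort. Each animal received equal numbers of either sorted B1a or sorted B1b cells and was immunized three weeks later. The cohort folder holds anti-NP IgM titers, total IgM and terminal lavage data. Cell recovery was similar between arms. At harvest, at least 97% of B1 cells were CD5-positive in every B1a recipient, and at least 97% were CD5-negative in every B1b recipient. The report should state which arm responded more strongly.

Use the ordinary comparison between arms. It becomes misleading when B1a recipients accumulate CD5-negative cells, whose antibody is then credited to B1a cells. In this cohort, every animal still carried the phenotype it received, so the arm labels describe the recovered cells.

1. Review total IgM, because a graft that failed to function could resemble a weak response to antigen.
2. Plot anti-NP titers by arm on a log scale, with one point per mouse, because the animal is the experimental unit.
3. Compare log titers with Welch's t-test, which allows the arms to differ in variance.
4. Report the ratio of geometric means with its confidence interval, so that readers can judge the size and precision of the difference.
5. Quote the harvest percentages beside the result, since they support reading it as a subset comparison. No adjustment for composition is needed.

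Reports on subset stability after transfer are few and vary between laboratories, so consult each future cohort's own terminal stain before reusing this section.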